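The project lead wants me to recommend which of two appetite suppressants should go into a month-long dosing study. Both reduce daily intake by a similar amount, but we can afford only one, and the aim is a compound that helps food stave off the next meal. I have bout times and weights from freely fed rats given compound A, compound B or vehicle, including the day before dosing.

My recommendation depends on measuring delay fairly. If I ranked by interval over meal size, a compound that only shrank meals could win. Rats often resume eating with food still in the gut, and the ratio credits the latest meal with both those leftovers and the baseline wait.

First, I will reconstruct fullness for every rat, starting at zero after a long pause on the pretreatment day. With emptying described by dx/dt = −k√x, each bout gives:

x_start = max(0, √(previous x_end) − k × gap/2)²

x_end = x_start + grams

The gap is the time since eating last stopped.

Second, all three groups need the same k. If I can find the time T needed to clear x₀ grams of our chow, I will use 2√x₀/T. Failing that, I will take the value that best predicts held-out vehicle intervals.

Third, I will match each complete intermeal interval to the fullness at its beginning. Light and dark get separate analyses, although fullness runs on across the switch.

Fourth, each rat supplies few meals, so I will fit `interval ~ fullness * group + (1 | animal)`, with random slopes if they are estimable. A higher intercept suggests more baseline waiting, while a steeper slope means more delay per gram. I will rank the compounds on slopes and predicted intervals at matched fullness.

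Fifth, I will check the lines against moving averages, compare prediction errors with the ratio's, and repeat everything at 0.5k and 1.5k. I expect wide scatter and weaker dependence at night. If the ranking flips with k, I will say the records cannot decide.

Sixth, a logistic regression of whether each bout ends the meal on fullness will show whether either compound mainly stops meals earlier.

I will recommend whichever reliably extends the wait, if either does, and request an emptying measurement, since persistently slower emptying could look like heightened sensitivity to fullness.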